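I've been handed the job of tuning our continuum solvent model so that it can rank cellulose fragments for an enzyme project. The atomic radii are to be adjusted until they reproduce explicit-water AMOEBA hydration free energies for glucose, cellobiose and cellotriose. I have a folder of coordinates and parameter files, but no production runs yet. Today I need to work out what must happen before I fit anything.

The radii will absorb whatever is wrong with my reference energies, so a good fit will prove little. My main worry is that these files probably have hydroxyl oxygen quadrupoles cut to 0.6 or 0.7. That habit comes from small alcohols. It blunts the lone-pair description, and at about 1 kcal/mol per hydroxyl, I'd be teaching the continuum model to underhydrate my longest fragment most.

I'll regenerate the multipoles with Poltype2, choosing grid-based distributed multipole analysis because my expected numbers depend on it. I want the oxygen quadrupoles at their whole gas-phase values, with nothing extra done to the hydrogens. Even fresh output may have been reduced, so I'll compare it with the unscaled values. If I find a factor of 0.7, I'll divide all components of those tensors by 0.7. The ring oxygen hardly matters, whereas the hydroxyls do.

Then I need three switch-off free energies: A for electrostatics in vacuum, B for electrostatics in water, and C for van der Waals in water. Hydration is A − B − C. I'll do everything three times, since bootstrap bars would flatter me. β-glucose ought to be around −26 kcal/mol, and I'll compare a blend of 36% α and 64% β with the usual −25.5.

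I can't lean wholly on that number, because glucose barely evaporates. I'll also count hydrogen bonds to water, expecting about 11 with donor and acceptor within 3.5 Å and angles beyond 145°. Donor lifetimes should be roughly 8 ps, though that overshoots ab initio estimates for α. Finite-size-corrected diffusion should be about 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration shells look much the same either way, so they won't help.

I'll label the files for use up to about 0.5 mol/kg, since I'm accepting worse diffusion in concentrated solution. If someone adds α1→4 chains, their torsions need a separate NMR check. Other sugars are untested, so I'd try 0.7 and 1.0 against independent data. Our small alcohols keep their scaling.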